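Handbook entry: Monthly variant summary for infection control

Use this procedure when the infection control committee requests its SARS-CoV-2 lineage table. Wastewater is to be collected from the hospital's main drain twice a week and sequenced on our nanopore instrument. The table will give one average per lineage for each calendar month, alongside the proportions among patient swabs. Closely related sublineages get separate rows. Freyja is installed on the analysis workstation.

1. Confirm the sample source, platform and reporting interval. Freyja's single barcode per lineage can assign abundance to the wrong relative, and fitting individual genomes with WEPP gives better clinical agreement for short-read wastewater. WEPP also lowers error on nanopore laboratory mixtures. This table, however, contains monthly averages of nanopore-sequenced hospital wastewater, for which the two tools agree with clinical proportions about equally well. The installed software is suitable.

2. Update the barcodes from a tree covering the reporting month, because a lineage missing from the reference will be missing from the results.

3. Align the reads, trim primers and apply the usual quality and coverage checks. Poorly covered samples give unreliable allele frequencies.

4. Run `freyja variants` and then `freyja demix` on each sample separately, so that a deeply sequenced collection cannot dominate the month.

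5. Average each lineage's share across passing samples, counting nondetections as zero to avoid inflating occasional lineages.

6. Record the barcode date for traceability, and issue the Freyja averages beside the swab proportions.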